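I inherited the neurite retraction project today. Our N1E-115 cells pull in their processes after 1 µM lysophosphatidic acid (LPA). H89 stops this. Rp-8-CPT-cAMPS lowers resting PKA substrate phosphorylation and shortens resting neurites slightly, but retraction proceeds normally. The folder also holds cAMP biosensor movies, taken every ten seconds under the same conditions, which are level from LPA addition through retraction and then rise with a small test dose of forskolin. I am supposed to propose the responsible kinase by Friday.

My first reading is that H89 is hitting something besides PKA. Is there any reason to distrust the Rp result? It competes with cAMP, so it can work in resting cells and then be overwhelmed if the agonist drives cAMP up. In that case I would cut the agonist three- to fourfold and try again. I couldn't dismiss that possibility just because LPA receptors can couple to Gi, since CXCL12 uses Gi and still raises cAMP in CEM T cells.

Here, though, cAMP was measured, and it doesn't move. The frames are close enough to catch a brief pulse, and the forskolin response shows that the sensor can report a modest rise. The antagonist therefore faces the same competition after LPA as at rest, where it plainly inhibits PKA. Lowering LPA would give it no advantage.

I'll stay at 1 µM and propose ROCK, which H89 inhibits and which acts downstream of LPA and RhoA. I'll test Y-27632 against vehicle, measure retraction from each group's own starting length, and blot for phosphorylated myosin light chain.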